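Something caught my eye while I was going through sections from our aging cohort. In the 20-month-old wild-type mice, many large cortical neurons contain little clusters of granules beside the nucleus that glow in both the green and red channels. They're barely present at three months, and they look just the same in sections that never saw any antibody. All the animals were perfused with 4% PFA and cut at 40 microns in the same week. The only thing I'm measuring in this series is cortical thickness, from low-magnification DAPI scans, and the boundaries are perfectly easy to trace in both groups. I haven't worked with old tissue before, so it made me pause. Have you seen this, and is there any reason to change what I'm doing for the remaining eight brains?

That is the classic appearance of lipofuscin, and there is no reason to change anything for the remaining eight brains. It is undegradable material that accumulates in the lysosomes of long-lived cells, so it is expected in large cortical neurons at 20 months and scarce at three. It fluoresces on its own across a broad spectrum, which explains why you see it in both channels without antibody.

It won't affect thickness measured from DAPI boundaries that you can trace clearly, so keep the processing and imaging the same.

If you later use spare sections for immunofluorescence, the granules can pass for punctate staining or colocalization. At that point, include an unstained section of the same age and quench with TrueBlack or Sudan Black B.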